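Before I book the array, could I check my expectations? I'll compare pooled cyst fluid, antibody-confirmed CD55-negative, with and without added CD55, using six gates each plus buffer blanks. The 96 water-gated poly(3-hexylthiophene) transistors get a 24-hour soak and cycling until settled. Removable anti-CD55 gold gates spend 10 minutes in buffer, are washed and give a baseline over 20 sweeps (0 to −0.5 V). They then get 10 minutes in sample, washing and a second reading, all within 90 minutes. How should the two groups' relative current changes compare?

The first thing I'd weigh is drift, because poly(3-hexylthiophene) changes under bias in water and your baseline always precedes your sample reading. However, most of that change happens early, which your soak and cycling address. The sweeps are mild, the run is short, and incubating the gates separately keeps cyst fluid off the channels. I'd roughly expect residual drift of a few percent. To mislead you, it would have to rival the binding response or differ systematically between groups, and your buffer blanks will show its size.

The fluid itself could also shift the gate potential, through adsorbed mucins and other proteins or traces of CD55 below your antibody assay's limit. Both groups share the same pool, though, so this is a common background. It would erase the contrast only if it nearly saturated the gates. That isn't my expectation for washed gates and a screened pool, and it would show up as a large response in unspiked fluid relative to buffer.

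I'd book the array and expect a clearly larger relative current change with added CD55, provided the spike is within the sensor's working range. The unspiked fluid should sit near the buffer blanks, perhaps slightly beyond them. The likeliest response is a fall in current magnitude as binding shifts the threshold voltage, although the sign depends on the gate chemistry. Calculate (I − I₀)/I₀ for each gate at the same voltage using settled sweeps, and take the spiked minus unspiked difference as the CD55 response.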